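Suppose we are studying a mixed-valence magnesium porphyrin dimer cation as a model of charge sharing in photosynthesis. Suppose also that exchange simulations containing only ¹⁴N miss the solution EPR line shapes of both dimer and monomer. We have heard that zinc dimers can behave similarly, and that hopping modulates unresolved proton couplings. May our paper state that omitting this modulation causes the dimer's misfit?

No, you can offer it only as a candidate. Consider how the width arises.

Protons with couplings aᵢ give one site an envelope of variance σ² = Σaᵢ²/4. Fast hopping between equivalent sites halves each coupling and doubles the number of protons, giving 2Σ(aᵢ/2)²/4 = σ²/2. The envelope therefore narrows by up to √2, while a finite rate adds broadening. That averaging is certain.

A nitrogen-only model, however, can lack both this modulation and the static Gaussian envelope itself. Either omission could spoil the dimer fit, and the second would also explain your monomer, in which nothing hops.

With magnesium, check what is needed before paying for ENDOR. First fit with nitrogen plus a fixed Gaussian width that reproduces the monomer. Then exchange realistic trial proton couplings as well, with the residual width refitted. If both fit well and the rates agree within uncertainty, keep the simpler model. Otherwise, fit a spin-distribution model to ¹H ENDOR and exchange the largest proton couplings explicitly, using temperatures where tumbling is fast. For now, report the misfit and name both possible sources.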